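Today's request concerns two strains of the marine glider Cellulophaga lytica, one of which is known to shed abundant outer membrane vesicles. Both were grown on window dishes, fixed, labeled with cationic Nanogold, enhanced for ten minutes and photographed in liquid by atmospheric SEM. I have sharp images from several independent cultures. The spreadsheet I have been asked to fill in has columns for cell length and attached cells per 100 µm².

Both columns describe whole cells, and that settles whether the staining is adequate. The mention of vesicles made me pause, because enhanced gold alone shows them poorly. If I had to count them, I would want new dishes counterstained with osmium, thiocarbohydrazide, osmium again, uranyl acetate and lead. But no number in this spreadsheet depends on seeing a vesicle. Gold outlines cells clearly, so two days of toxic reagents would add nothing I need.

I'll use the existing images. After checking the scale calibration, I'll select fields without knowing the strain and trace each fully visible cell along its midline from pole to pole. Cells that tilt away from the film and fade out will be left out of the length measurements. For density, I'll apply one consistent rule to cells touching the frame, divide the count by the field area in µm², and multiply by 100. Then I'll average within each culture and compare the strains, treating cultures as the replicates.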